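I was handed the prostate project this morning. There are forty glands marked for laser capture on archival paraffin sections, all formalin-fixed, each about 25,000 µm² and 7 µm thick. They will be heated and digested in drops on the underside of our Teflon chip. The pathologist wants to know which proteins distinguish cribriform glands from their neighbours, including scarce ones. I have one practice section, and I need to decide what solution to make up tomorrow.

I should use 13 µL of plain 25 mM triethylammonium bicarbonate per gland and leave out detergent. Habit tells me to add dodecyl maltoside against adsorption, but a small patch of Teflon probably binds little anyway. In hanging drops, I should expect even a low dose to cost identifications, and more to cost more.

Experience elsewhere is mixed, so I will check on the practice section. I will prepare five matched glands without detergent and five with 0.02%, search the sets separately, and compare identifications, variability and missed cleavages.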